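A heat-activated gene is meant to make the nuclei of a fruit fly's salivary gland start copying their DNA together. Yet the customary 37 °C shock gives a late, ragged start, probably because cells recover unevenly from the heat. A pulse at 35 °C keeps them in better step.

Polymer chemists meet something similar when joining chains with the short linker 1,3-diaminopropane. A generous excess gives a plastic that softens at a lower temperature, probably because half-attached linkers curl into rings and waste attachment sites. In both crafts, the treatment that starts a process can spoil it when overdone.

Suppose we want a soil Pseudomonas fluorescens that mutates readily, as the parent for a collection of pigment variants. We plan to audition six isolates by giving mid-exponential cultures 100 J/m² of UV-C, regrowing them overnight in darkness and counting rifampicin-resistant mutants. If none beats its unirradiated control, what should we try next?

Everything here hangs on one forceful setting. When a treatment both creates a product and destroys it, a poor yield can mean too much as easily as too little. UV is our heat shock or linker, and living mutants are our product. The chemistry differs, but heavy killing probably removes cells that would have been counted, and overnight regrowth hides the loss. We might discard an excellent parent.

So turn the dose down. Pseudomonads that barely respond at 100 J/m² can show roughly 5- to 60-fold induction at 5 J/m². A high-dose blank is poor evidence that they lack Pol V, the error-prone polymerase behind much UV mutagenesis, since even strains with several Pol V operons can be UV-sensitive. Split cultures across 0, 2, 5, 10, 20 and 100 J/m², measure survival immediately, and compare mutant frequencies after regrowth. If 2 J/m² works best, go lower still before choosing the parent.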